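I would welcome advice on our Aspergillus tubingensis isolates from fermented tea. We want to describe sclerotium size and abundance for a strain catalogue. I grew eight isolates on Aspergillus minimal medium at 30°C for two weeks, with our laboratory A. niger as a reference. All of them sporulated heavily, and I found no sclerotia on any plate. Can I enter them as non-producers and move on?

Your A. niger reference was blank too, and that species can make abundant sclerotia when induced. These plates therefore say little about your isolates' capacity. Laboratory A. niger responds to Triton X-100 on malt extract agar, but not on minimal or complete medium, so change the base as well as adding detergent.

Transfer to A. tubingensis needs its own validation. Test malt extract agar with 0, 0.05, 0.1, 0.5 and 1% (v/v) Triton, and repeat the series on potato dextrose agar. Include your reference on malt extract with 1% as the positive control. Spread about 25–100 conidia per 9 cm plate and keep them at 30°C with consistent lighting.

Examine colony edges under a stereomicroscope on days 6 and 14. Record sclerotia per well-separated colony, the fraction of colonies bearing them, plating density and colony size. Repeat about three times, because responses vary.

Catalogue each result with its medium and detergent concentration. If an isolate grows well but stays blank while the reference responds, write "none observed under these conditions".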